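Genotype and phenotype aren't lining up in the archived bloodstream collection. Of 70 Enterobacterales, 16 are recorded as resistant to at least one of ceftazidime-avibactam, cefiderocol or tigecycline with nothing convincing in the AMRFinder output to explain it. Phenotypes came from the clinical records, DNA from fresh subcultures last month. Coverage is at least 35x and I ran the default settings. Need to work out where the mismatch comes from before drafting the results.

My best bet is that the default run missed mutational resistance, which is common for all three drugs. AMRFinderPlus only reports point mutations when given --organism, so rerun supported species with that, --plus and a current database.

Its catalogue is incomplete, so also compare the sequences with susceptible relatives. For ceftazidime-avibactam, check KPC variants and copy number, AmpC and porins. For cefiderocol, check cirA disruption and, in E. coli, PBP3 insertions. For tigecycline, check ramR, acrR, marR and tet(A). Gaps between contigs can hide insertion sequences.

Next, the recorded category may mislead. Retrieve the methods and raw results and apply one breakpoint version. Proteus, Morganella and Providencia are intrinsically poorly susceptible to tigecycline, and EUCAST's E. coli breakpoint overcalls Klebsiella. Borderline cefiderocol zones are unreliable, and in NDM and other metallo-β-lactamase producers even zones below the area of technical uncertainty can be falsely resistant, so treat those as unconfirmed.

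Finally, you may have sequenced something different through plasmid loss, a mixed culture or a swapped vial. Compare species and carbapenemases with the original reports.

The deciding test is broth microdilution on the sequenced subcultures of all 16, using iron-depleted broth for cefiderocol and fresh broth for tigecycline. If resistance persists, pursue mutations, with long reads if needed. If it has gone, test a sweep from the original stock, where resistance suggests loss on subculture and susceptibility suggests an original error or loss in storage. Report any remainder as confirmed but unexplained resistance.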